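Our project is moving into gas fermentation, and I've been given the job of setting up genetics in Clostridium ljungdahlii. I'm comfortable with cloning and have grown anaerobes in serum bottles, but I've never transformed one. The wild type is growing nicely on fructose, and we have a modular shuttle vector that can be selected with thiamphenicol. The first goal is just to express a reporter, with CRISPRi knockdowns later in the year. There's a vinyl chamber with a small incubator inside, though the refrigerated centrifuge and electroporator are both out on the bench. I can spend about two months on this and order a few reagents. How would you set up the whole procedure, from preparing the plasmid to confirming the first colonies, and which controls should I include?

I'd electroporate, using a Dcm-negative plasmid prep and keeping the cells sealed whenever they leave the chamber.

1. Clone the reporter behind a thiolase or ferredoxin promoter, preferably with the pBP1 replicon. Use GusA or FAST, since GFP needs oxygen.
2. Prepare plasmid from a Dcm-negative strain such as NEB Express, because Dcm methylation reduces transformation. Aim for 0.5 to 1 µg/µL in water.
3. Leave plastics in the chamber for two days, and prepare anoxic SMP buffer (270 mM sucrose, 1 mM MgCl2, 7 mM sodium phosphate, pH 6).
4. Grow 200 mL in fructose medium with 40 mM DL-threonine at 37°C to OD600 0.2 to 0.3.
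5. Spin cold in O-ring bottles, opening them only in the chamber. Wash twice in cold SMP and resuspend in about 0.4 mL. Freeze spare aliquots at -80°C with 10% DMSO.
6. Mix 25 µL with 1 to 3 µg DNA in a chilled 1 mm cuvette. Pulse at 0.625 kV, 600 Ω and 25 µF. Ideally, run the cuvette holder's leads into the chamber. Otherwise, seal the cuvette, pulse and return it immediately.
7. Recover in 5 to 10 mL warm, reduced medium for 12 to 24 hours, until growth resumes.
8. Pour-plate in cooled molten YTF agar, pH about 6, with 5 µg/mL thiamphenicol. Allow five to ten days, and select some in liquid as a backup.
9. Restreak, confirm by plasmid PCR and 16S sequencing, and rescue the plasmid into E. coli for sequencing. Assay the reporter and freeze stocks.

Include a no-DNA pulse to check selection, and empty vector as both transformation control and reporter blank. Plate cells without antibiotic before and after pulsing to locate any loss of viability.

Spend the first two weeks getting reliable wild-type colonies, since poor plating looks just like failed transformation. If survival is good but empty vector yields nothing by week five, try another replicon or conjugation from E. coli, which requires oriT.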